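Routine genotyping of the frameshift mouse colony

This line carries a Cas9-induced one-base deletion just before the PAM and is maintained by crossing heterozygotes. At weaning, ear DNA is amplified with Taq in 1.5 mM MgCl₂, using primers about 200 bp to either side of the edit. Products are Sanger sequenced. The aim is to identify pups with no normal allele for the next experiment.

1. Check primer placement. When a primer must reject a small indel, Taq may extend it anyway. Such assays need hotter annealing and roughly 0.8–1.0 mM MgCl₂ tested on known mutants, as outcomes vary by lab. Our primers flank the edit and should amplify both alleles.
2. Run the standard PCR unchanged, because the sequence supplies the genotype.
3. Call clean deletion traces homozygous, clean normal traces wild type, and traces that double at the edit heterozygous, since the alleles fall out of register.
4. Include a known heterozygote to confirm that both alleles show.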